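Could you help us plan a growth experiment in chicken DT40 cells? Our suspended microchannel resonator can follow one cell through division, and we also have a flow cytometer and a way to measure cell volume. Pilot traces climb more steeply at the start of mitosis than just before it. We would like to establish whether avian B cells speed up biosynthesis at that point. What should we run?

The steeper climb could come from mitotic swelling. Animal cells enlarge by roughly 10–20%, and although water is almost neutrally buoyant, solutes that follow it can add weight. Neither a dry mass measurement nor a parallel rise in translation would exclude that. The decisive comparison is with cells that cannot swell but still translate normally.

1. Add vehicle or 10 µM EIPA, which inhibits sodium–proton exchange, one to four hours before mitosis. Keep it present and weigh about once a minute.
2. Adjust the dose until volume measurements show suppressed swelling with G2 growth intact. If you recognise mitotic entry by swelling, validate the timing with an independent marker.
3. Fit mass against time for the final 30 minutes of G2 and the first 15 of mitosis, dividing each slope by its window's mean mass. Use sliding fits of 4–10 minutes to confirm that the second window closes before the slowdown approaching metaphase.
4. Take each cell's mitotic-to-G2 ratio. The swelling-associated contribution is the mean vehicle ratio minus the mean EIPA ratio.
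5. Give both groups ten-minute O-propargyl-puromycin pulses. Identify prophase cells by phospho-histone H3 plus cyclin A, using antibodies that work in chicken, and normalise to G2 cells in the same sample. Do not enrich by mitotic arrest, which suppresses growth.

If EIPA removes the excess and spares translation, call the excess swelling-associated, use the inhibited rate for net biosynthesis, and report translation separately. If translation drops too, you cannot separate the two. If the excess survives verified inhibition, faster biosynthesis becomes more plausible. Expect the near-zero gain around anaphase to remain.

This approach rests on one inhibitor in one mouse line, and ion uptake is only a proposed mechanism, so let your own controls set the correction. EIPA also affects intracellular pH and macropinocytosis, and the comparison does not account for secretion.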